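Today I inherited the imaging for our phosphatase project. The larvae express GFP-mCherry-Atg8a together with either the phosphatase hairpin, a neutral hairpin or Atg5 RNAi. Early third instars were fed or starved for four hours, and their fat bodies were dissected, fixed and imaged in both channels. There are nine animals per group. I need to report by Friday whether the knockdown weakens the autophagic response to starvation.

Before counting anything, I should ask whether this reporter will give countable vesicles. In garland nephrocytes it apparently gets consumed too fast, and the leftover mCherry is erratic. There I would measure whole-cell GFP and take dimming as increased autophagy, although labs disagree about that behavior and I would have to verify it with controls.

These samples are fat body, where autophagy produces large labeled vesicles. That concern does not apply, and ordinary puncta scoring is right. Averaging GFP over the cell would discard useful information about which stage is affected.

My steps are as follows.

1. I will confirm that driver, temperature, UAS transgene number and acquisition settings match, and that neither channel is saturated.
2. I will hide the genotype labels and choose cells from comparable regions and depths by one fixed rule.
3. I will subtract background, set size and intensity thresholds on the controls, and apply them unchanged to every image.
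4. I will count puncta carrying both colors as autophagosomes or other unacidified structures. Red-only puncta count as autolysosomes, because acid quenches GFP.
5. I will divide each count by cell area and average within each larva, giving nine replicates per group.
6. After decoding the labels, I will check that starvation increases puncta with the neutral hairpin and that Atg5 RNAi suppresses the increase. If either fails, I will troubleshoot before interpreting anything.
7. I will compare the starvation response between the phosphatase and neutral hairpins by testing the interaction of genotype and diet.

Fewer puncta of both kinds after starvation would point to weaker induction. A buildup of double-positive puncta with few red-only ones would suggest defective fusion or acidification. Friday's figure will show both counts for every animal.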